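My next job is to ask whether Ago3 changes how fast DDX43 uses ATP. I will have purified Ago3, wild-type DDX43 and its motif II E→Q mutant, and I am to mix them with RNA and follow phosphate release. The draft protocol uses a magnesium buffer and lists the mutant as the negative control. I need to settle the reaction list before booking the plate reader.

These protein names make me pause, because DDX43 E→Q recovers less Ago3 than wild type in co-immunoprecipitation. If I were trying to capture their complex from a lysate, I would choose wild type and replace magnesium with EDTA.

But my readout is phosphate release, and no partner has to survive a bead wash. All I need from the mutant is that it barely hydrolyzes ATP, which is true of it. Magnesium has to stay because hydrolysis requires it, and chelating it would shut down the reaction I am measuring.

I'll set up wild type and mutant, each with and without Ago3, holding RNA, ATP and magnesium constant. Ago3 alone will reveal any ATPase carried in with that preparation, and a protein-free well will give the background. I'll read a phosphate standard curve, take initial rates from the linear part of each time course, and compare wild-type rates after subtracting the matching blanks.

The draft's choices are sound. I'm keeping the magnesium buffer and the E→Q control, and booking the reader.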